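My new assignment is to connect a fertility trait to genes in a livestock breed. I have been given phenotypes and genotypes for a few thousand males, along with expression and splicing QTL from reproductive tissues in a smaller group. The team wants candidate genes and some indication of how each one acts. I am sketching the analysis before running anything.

Inheritance comes first. Fertility defects within a breed are often recessive, and additive coding dilutes them by expecting healthy carriers to be half affected. A locus lost there may never reach my gene list.

Alongside the additive mixed model, I should therefore test each homozygote against the other two genotypes, keeping the genomic relationship matrix and a 0.5% floor on minor allele and tested homozygote frequencies. I retain the better recessive test at every variant and flip the sign when it tests reference homozygotes.

May I give those results to S-PrediXcan when its weights assume dosage? Yes, as an approximation, because one haplotype can act additively on RNA and recessively on fertility. Where the recessive scan is stronger, I will use its unfiltered statistics there and in coloc.abf, covering splicing as well as expression.

I will demand Bonferroni significance, PP.H4 above 0.8 and a peak that vanishes on conditioning. Calibration is unestablished, so I want a QQ plot excluding the peaks. If homozygotes are scarce, I expect no benefit.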